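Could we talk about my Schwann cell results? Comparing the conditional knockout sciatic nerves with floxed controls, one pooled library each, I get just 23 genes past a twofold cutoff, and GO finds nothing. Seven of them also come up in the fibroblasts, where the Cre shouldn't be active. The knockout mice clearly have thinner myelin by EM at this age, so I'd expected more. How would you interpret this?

I'd read this as a modest transcriptional effect mixed with differences between the two pools. It doesn't contradict the EM, since thin myelin can come from 20 to 40% reductions across myelin and lipid genes, or from altered translation, and a twofold cutoff misses both.

Set the seven shared genes aside and check their names and positions. Clustering near the floxed locus or Cre insertion suggests linked strain variants. Gm42418, AY036118 or Lars2 suggests ribosomal RNA carryover, Xist or Y genes a sex imbalance, and Mpz or Mbp ambient RNA, which SoupX can reduce. Cmss1 and Cdk8 can also rise throughout one library as an artifact, so distrust them if they shift the same way in immune and endothelial cells too. The fibroblast changes could also be real, particularly with Dhh-Cre, which also recombines in endoneurial fibroblasts.

Next, confirm loss of the floxed exon by qPCR, since 3′ counts can look normal despite deletion. Compare myelinating Schwann cells separately, rank all expressed genes by fold change, and run fgsea on cholesterol synthesis, myelination and Egr2 target sets. GO on 23 genes has little power. Also look for more Pou3f1-positive promyelinating cells, which would suggest delayed maturation.

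With one library each, these are only leads, so test the best by qPCR in four or five littermates per genotype. If RNA stays flat, blot for MPZ, MBP and phospho-S6, and try younger nerves, as the transcriptional defect may have passed.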